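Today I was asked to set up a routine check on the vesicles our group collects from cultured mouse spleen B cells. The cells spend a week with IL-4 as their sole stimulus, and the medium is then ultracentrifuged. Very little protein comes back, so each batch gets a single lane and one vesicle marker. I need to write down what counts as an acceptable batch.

What the cells were given decides my marker. With just IL-4, their vesicles blot dependably for CD9, whereas CD81 needs LPS to become strong and CD63 needs both stimuli. Demanding either of those would make me throw away usable batches.

I will therefore run about 10 µg unreduced and require CD9 above a processed medium blank, with calnexin undetectable in the vesicles but visible in lysate. Absent CD81 or CD63 will never fail a batch. Since this pattern has had little testing, I will confirm it on a pilot batch.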